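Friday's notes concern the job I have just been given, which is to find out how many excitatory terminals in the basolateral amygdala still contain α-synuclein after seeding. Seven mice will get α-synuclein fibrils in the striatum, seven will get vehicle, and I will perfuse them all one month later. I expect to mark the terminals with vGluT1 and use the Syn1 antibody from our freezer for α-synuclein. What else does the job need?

It needs Syn9027, which binds elsewhere on the protein. In this seeded mouse amygdala, Syn9027 labels about three quarters of vGluT1 terminals and Syn1 only about a quarter, yet mean intensity drops roughly a third with both. I can't assume either count is the true one.

I'll stain adjacent sections together, pick terminals by vGluT1 alone, divide background-subtracted intensities by each antibody's vehicle mean, and apply several identical cutoffs above background. I'll report intensity and positive fraction for each antibody, and call no terminal empty on Syn1's evidence alone.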